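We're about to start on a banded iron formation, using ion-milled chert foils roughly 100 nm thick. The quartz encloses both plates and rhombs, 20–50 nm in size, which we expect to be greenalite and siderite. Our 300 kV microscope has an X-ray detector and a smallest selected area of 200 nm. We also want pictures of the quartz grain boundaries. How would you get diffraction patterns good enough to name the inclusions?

Start from how little of the sampled material is the thing you want. A minor crystal inside a major one gives a pattern that is mostly the host's, with additional reflections from electrons scattered by both. One of your 30 nm grains fills only about 1% of the selected volume. The natural choice, minimal dose, would preserve all that quartz and leave you with weak real spots mixed with convincing false ones.

Fortunately, experience with such foils shows that the beam amorphizes quartz sooner than either mineral. The cause is unknown, but you can use the difference.

Take your boundary pictures first, because there's no going back, and calibrate on fresh quartz at 4.26 and 3.34 Å. Record the target once, then irradiate it with all the quartz in the selected area. Begin at ordinary imaging intensity and condense slowly if nothing changes. A fully focused probe can damage greenalite. Stop when periodic patterns show a halo near 4 Å in place of the quartz spots, and check that the mineral spots haven't moved or been joined by new ones.

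Now tilt and record for indexing, irradiating again if quartz spots return. Test several rhombs against siderite's 3.59, 2.79, 2.35 and 1.73 Å spacings and their angles. View the plates edge-on, and since other layer silicates share the 7.2 Å basal spacing, call them greenalite only when you also see the roughly 23 Å superlattice.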